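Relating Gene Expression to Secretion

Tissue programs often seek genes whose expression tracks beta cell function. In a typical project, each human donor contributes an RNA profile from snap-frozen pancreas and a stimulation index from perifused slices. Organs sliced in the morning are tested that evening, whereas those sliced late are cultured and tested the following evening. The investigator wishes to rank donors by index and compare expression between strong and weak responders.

Such a ranking partly reflects the laboratory's timetable. Sectioning transiently lowers glucose-stimulated secretion, and ordinary preincubation appears insufficient to reverse this. Donors tested on the day of sectioning may thus be misclassified as weak, distorting the gene list.

Every donor should be measured after roughly 24 hours of recovery in oxygen-permeable dishes, followed by the usual washout. Existing same-day values should be analyzed separately, since no established conversion exists. The interval rests on sparse evidence, but its benefit can be checked by dividing consecutive slices between immediate and next-day runs.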